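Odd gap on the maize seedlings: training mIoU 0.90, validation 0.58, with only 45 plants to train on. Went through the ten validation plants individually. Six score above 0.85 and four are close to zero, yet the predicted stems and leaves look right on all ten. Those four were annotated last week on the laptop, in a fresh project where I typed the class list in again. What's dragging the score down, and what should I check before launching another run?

The class IDs are almost certainly swapped in those four plants, because retyping the list in a different order changes the numbers behind the names. Correct predictions then score near zero, and six good plants plus four such failures gives roughly your 0.58.

Open one laptop file beside an older one and colour both by raw label number with the same palette. Check which integer means stem and which means leaf, and whether numbering starts at 0 or 1. A confusion matrix for the four will also reveal the mapping.

Back up the files, remap the IDs, clear any cached data and re-evaluate your existing checkpoint. Expect about 0.85 or better. You only need to retrain if laptop annotations also entered the training set, though recheck which checkpoint is best if validation selected it.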